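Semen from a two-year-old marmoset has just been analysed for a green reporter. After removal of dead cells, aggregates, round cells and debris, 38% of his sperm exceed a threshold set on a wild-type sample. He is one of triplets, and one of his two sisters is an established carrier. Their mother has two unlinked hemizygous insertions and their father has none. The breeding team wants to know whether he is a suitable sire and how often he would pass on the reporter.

A quick answer of 38% would mistake brightness for inheritance and could recommend a male who transmits nothing.

Start with meiosis. Suppose he inherited n insertions. A sperm misses each with probability one half, independently for unlinked sites, so the fraction carrying at least one is T = 1 − 0.5^n. His possible values are 0, 50% and 75%. This reasoning excludes mosaic founders, whose transmission must be found by breeding.

Now consider the instrument. It reports F, the fraction of sperm brighter than a threshold. Connected spermatids share protein, and the population tends to shift as a whole. A peak centred just below the threshold can give F = 38% without revealing T.

Even n = 0 is compatible with that reading. Marmoset littermates share blood stem cells, and a carrier's non-transgenic brother can have fluorescent sperm, perhaps through protein from sibling-derived immune cells. Support is scant and the mechanism is unconfirmed, but his DNA can be checked directly. Because blood and untreated skin may contain his sister's cells, the test requires cleaner material:

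1. Expand his skin fibroblasts, freeze and thaw them, and allow at least five further days of culture before PCR for the reporter and a host gene.
2. Process a sister's skin in parallel. Any Y-linked SRY in her culture comes from him, so its absence confirms depletion of blood-derived cells.
3. Run PCR on his sperm with known positive and negative DNA. Semen may contain immune cells, so repeat doubtful or discordant results on purified sperm.
4. If both tissues are negative, expect no transmission. If both are positive, accept him, determine whether those fibroblasts contain one insertion or both, and predict 50% or 75%.
5. Test that prediction on similarly treated fibroblasts from his offspring, and evaluate expression independently in the tissue of interest.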